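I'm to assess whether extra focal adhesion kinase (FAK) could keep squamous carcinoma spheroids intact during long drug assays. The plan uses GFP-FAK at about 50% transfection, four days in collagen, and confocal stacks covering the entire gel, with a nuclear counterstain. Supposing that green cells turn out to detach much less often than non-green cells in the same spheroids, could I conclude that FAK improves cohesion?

Missing escapees above or below the focal plane isn't a concern, since the stacks cover the whole gel. I'm less comfortable that my reference cells would be living pressed against the treated ones. If the experiment drives its own yardstick towards the outcome, the effect looks too small, or even backwards. Something comparable happens in lipid-depletion imaging, where a membrane anchor present in the controls can, for unknown reasons, displace the protein under study before any lipid is removed.

So my result could mean either that green cells stay more or that non-green cells leave more. For FAK, the evidence, though mostly qualitative, favours the second: transfected spheroids shed cells, chiefly GFP-negative ones. I could end up recommending as a stabiliser the very construct that loosens them.

I can't conclude anything about improved cohesion, then, from a comparison that can give the wrong sign. I'll grow GFP-only spheroids in other wells, matched in size and efficiency, and subtract their detached fractions from the test values for all cells, green cells and non-green cells, transfection by transfection. The last two will tell me which cells move. I'll call FAK stabilising only if detachment falls in the population as a whole.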